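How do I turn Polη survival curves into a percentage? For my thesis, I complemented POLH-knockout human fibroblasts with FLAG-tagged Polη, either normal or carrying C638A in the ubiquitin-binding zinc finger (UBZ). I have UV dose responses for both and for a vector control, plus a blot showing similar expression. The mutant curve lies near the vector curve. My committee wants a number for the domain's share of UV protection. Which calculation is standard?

Any percentage from those curves alone risks making the UBZ look more necessary than it is. Polη with a mutated UBZ can be scarce on chromatin and protect poorly, while a nuclear-targeted version with no UBZ at all gives considerable protection. You need to find out whether your mutation does more harm than removing the domain.

1. Express residues 1–511 with a C-terminal nuclear localization signal to replace the one you cut off. This is the most informative addition.

2. Make full-length Polη mutated only in PIP2, the PCNA-binding box near residue 707, which the short protein also lacks. It should rescue about normally.

3. Check for backup from the other boxes, PIP1 near 443 and PIP3 near 483. Change their conserved hydrophobic residues to alanine in both constructs above. If the short protein now rescues less than the full-length triple mutant, that supports a UBZ role that redundancy could otherwise conceal.

4. Fractionate every line, irradiated and unirradiated. Extract with mild detergent, digest the pellet with micrococcal nuclease, and blot whole-cell, soluble, chromatin and insoluble samples. Counting foci won't do, because PIP2 mutants reach chromatin and protect cells without forming them.

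5. Repeat the survival curves in stable pools with similar expression and read off D37, the dose leaving 37% alive. The percentage of rescue lost is 100 × (wild-type D37 − construct D37)/(wild-type D37 − vector D37).

Should C638A prove both low on chromatin and worse than the truncation, its extra defect cannot be assigned to lost ubiquitin binding, since the truncation has no UBZ either. Give your committee the truncation's percentage minus the PIP2 mutant's. Agreement between the designs, with normal chromatin levels, would strengthen your original reading.

Mention that the deletion also takes out RAD18-binding, REV1-binding and regulatory sites. Why point mutants can fare worse is unproven, and the gap may depend on the substitution and assay.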